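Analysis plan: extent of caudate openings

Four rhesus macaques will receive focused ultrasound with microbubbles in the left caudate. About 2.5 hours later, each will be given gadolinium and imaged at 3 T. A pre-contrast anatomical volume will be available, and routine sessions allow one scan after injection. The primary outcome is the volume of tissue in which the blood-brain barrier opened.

We will outline enhancement on T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), using TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels. MPRAGE's strong tissue contrast can conceal faint leakage. FLASH flattens that contrast, but its bright vessels can inflate the volume. SPACE also suppresses flowing blood, helping distinguish leaked from circulating gadolinium.

Because evidence is limited and results vary between laboratories, pilot sessions will include a gradient echo scan for comparison, in alternating order. We will verify that large vessels are dark and the right caudate lacks similar foci.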